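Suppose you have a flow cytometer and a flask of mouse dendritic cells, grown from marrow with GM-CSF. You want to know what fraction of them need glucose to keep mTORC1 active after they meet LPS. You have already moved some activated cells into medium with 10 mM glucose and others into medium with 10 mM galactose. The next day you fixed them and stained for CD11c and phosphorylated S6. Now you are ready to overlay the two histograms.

Before you do, ask how mTORC1 would learn that glucose had gone. A major messenger is AMPK, which switches on when energy runs short and then inhibits mTORC1. So are your galactose cells short of energy?

In glucose, these activated cells make nitric oxide, which blocks their own respiration. In galactose, glycolysis slows, but nitric oxide production stops too, and the mitochondria take over. AMPK stays off and mTORC1 stays on. Your histograms could overlap even though the cells would respond strongly to a real shortage.

The tube you need is one with less glucose and no other sugar in its place. If you write down one thing today, write that.

Here is how to get it. Give LPS for eight hours in normal medium, since early activation needs glycolysis. Wash, and divide the cells among 10, 5, 2, 1 and 0 mM glucose, using dialysed serum. Keep the galactose tube, add one with both sugars, which should look like glucose alone, and add one with 20 nM rapamycin. About twenty hours later, apply a viability dye, fix, permeabilise and stain. Gate on live CD11c-positive cells, and let the rapamycin sample define the pS6-low population. Expect low glucose to move cells towards that gate.

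From matching wells, blot pACC, pS6K, pS6 and HIF1α. In low glucose, pACC, your AMPK reporter, should rise as pS6K falls. HIF1α should vanish in galactose as well, because it has a separate need for glucose, so it cannot stand in for mTORC1. Check its activity with Phd3 mRNA. If you have a flux analyser, confirm that galactose lowers the acidification sensitive to 2-deoxyglucose and raises the oxygen consumption sensitive to oligomycin.

This picture comes from qualitative blots about a day after activation, so your own titration must tell you where the threshold lies.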